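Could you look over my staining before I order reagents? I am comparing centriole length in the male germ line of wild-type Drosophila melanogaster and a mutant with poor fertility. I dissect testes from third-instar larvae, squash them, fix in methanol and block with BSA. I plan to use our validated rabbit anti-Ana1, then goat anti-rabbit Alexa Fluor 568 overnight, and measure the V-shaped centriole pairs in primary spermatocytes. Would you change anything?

Your goat secondary is a sensible choice. The time to worry is when imaging mature fly sperm, where most goat and donkey IgG conjugates mark the base of the nucleus even without a primary, mimicking a centriole. That work calls for VHH or chicken IgY detection. You are measuring spermatocytes from larval testes, which contain no mature sperm, and spermatocyte centrioles are not known to attract secondaries in this way.

Go ahead with ordinary indirect staining. Process both genotypes together, apply the primary at its established dilution, wash, and add the goat conjugate overnight at 4 °C. Wash again, counterstain DNA and mount. Include the routine slide without primary, made from the same larval material and imaged at the same settings. It is the right control because it contains the very cells you will measure.

Collect unsaturated z-stacks and measure each centriole along its long axis, blind to genotype. Take most care over matching stages, since these centrioles lengthen as spermatocytes grow. Average within each larva and treat larvae as your replicates.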